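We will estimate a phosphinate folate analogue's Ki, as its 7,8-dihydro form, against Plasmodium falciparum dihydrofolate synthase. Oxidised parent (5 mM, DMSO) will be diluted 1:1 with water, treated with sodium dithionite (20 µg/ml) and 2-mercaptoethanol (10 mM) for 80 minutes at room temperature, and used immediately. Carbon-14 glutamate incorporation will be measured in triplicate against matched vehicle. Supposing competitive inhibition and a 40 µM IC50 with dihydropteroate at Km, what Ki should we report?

We should not report a Ki for the dihydro form from this preparation. For competitive inhibition with substrate at Km, Ki is half the IC50, which would give 20 µM, but that assumes the compound has been fully reduced, and there is far too little dithionite to do so.

After dilution, the parent is at 2.5 mM. Sodium dithionite has a molar mass of about 174 g/mol, so 20 µg/ml is about 0.115 mM. Each dithionite supplies the two electrons needed for one reduction to the dihydro form, which limits conversion to about 4.6%. Dissolved oxygen will consume dithionite too, and could take nearly all of it. Mercaptoethanol helps protect reduced folates from oxidation, but will not reduce the pterin ring under these conditions, and a longer incubation cannot make up the shortfall.

The 40 µM IC50 would therefore describe a mixture containing at least 95% oxidised parent. If the parent were inactive, the inhibition would come from at most about 1.8 µM dihydro compound, implying a Ki of roughly 0.9 µM or lower. If the parent itself inhibits, the result might tell us almost nothing about the dihydro form. Matched vehicle and triplicates cannot distinguish these cases.

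We will first check whether the intended dithionite concentration was 20 mg/ml, which is about 115 mM and a 46-fold excess. We will then repeat the reduction with a fresh excess in buffered, deoxygenated solution, confirm conversion and identity by UV spectrum and LC–MS, and remove residual dithionite or match it in the controls. We will also assay the untreated parent. Only the IC50 based on the measured dihydro concentration should be halved and reported as its Ki, using a tight-binding fit instead if it approaches the enzyme concentration.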